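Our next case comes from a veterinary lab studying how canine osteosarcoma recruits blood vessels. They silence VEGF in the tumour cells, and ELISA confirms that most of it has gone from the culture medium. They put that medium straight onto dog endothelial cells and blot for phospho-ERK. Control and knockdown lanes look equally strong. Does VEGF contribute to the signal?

Matching lanes can arise when tumour cells secrete far more stimulus than the endothelium can respond to. Leftover VEGF and other factors may still saturate ERK. So first test control medium neat and at 1:5, 1:20, 1:50 and 1:100, going further until the signal falls. Pick a dilution just below the plateau and well above baseline, fix it, and compare both media there in independent replicates. A weaker knockdown lane then shows that VEGF contributes at that dose. Report the neat result alongside it.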